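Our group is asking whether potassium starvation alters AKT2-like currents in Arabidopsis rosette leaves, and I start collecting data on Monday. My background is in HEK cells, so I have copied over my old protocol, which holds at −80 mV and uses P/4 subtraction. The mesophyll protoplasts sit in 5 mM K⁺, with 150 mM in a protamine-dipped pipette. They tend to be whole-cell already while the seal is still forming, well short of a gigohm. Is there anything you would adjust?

Change the hold to 0 mV before anything else. Although −80 mV is close to E_K, protoplasts that open that early often cannot sustain it. Their inward current creeps up until the recording is gone.

Have the amplifier at zero as you approach, and leave it there after break-in. Expect the current to ease down to a plateau, generally inside ten minutes, and be suspicious of any cell whose inward current climbs. Judge input resistance and access from small test pulses, as a leaky seal is easy to miss at zero.

You can still visit −160 mV briefly. Work down to it from +120 mV in one-second steps, 20 mV apart, with 20–30 seconds back at zero after every sweep.

Also switch off P/4, since many of your channels will be open at rest. Get conductance from a 30 ms ramp, +70 to −70 mV, after each step, and fit a Boltzmann curve with a background term against junction-corrected voltage.

Only one lab's experience backs this hold, so keep a record of how long your own cells last.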